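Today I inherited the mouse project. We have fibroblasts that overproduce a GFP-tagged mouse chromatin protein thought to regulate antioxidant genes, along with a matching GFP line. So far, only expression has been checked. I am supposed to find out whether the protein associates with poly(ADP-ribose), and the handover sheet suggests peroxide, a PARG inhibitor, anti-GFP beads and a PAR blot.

The antioxidant connection makes me pause. In human cells, too much CHD6 leaves very little peroxide-induced PAR, even when breakdown is blocked. If our protein acts similarly, I could get a blank lane from a perfectly good binder. I have no evidence yet that it does.

My first job is therefore a total PAR blot of both lines, treated for an hour with 5 µM PARG inhibitor, plus or minus 1 mM peroxide. Comparable induction means I can follow the sheet.

Should the fusion flatten the response, I will switch to purchased biotin-PAR and drop the peroxide. I will load streptavidin-agarose with 50 µL at 10 µM, block with 80 µM biotin, and rinse. Each 5 µL of beads gets 2 mg of extract, containing protease, PARP and PARG inhibitors, for two hours at 4°C. After washing, I will blot inputs and hot SDS eluates for GFP.

I need biotin-only beads and GFP extract as negatives, and GFP-CHD4 as a positive. Even specific capture could be indirect, so I will call it association.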